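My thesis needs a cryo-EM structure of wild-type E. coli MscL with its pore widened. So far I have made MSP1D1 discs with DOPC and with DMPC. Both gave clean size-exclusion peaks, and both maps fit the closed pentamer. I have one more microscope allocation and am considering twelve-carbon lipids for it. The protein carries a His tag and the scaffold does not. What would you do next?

I would go longer and use DSPC. Your closed maps need not mean the membranes were too thick, because bulk thickness can predict the wrong state in a disc. DSPC reconstituted some 30 °C below its melting point favors flattened, expanded MscL, for reasons that remain unproven.

Prepare the lipid in buffer containing 20 mM cholate plus 0.05% DDM, and set MscL:MSP1D1:DSPC near 1:1:80 by moles. Allow 40 minutes on the bench, treat with detergent-adsorbing beads overnight at 4 °C, and purify over nickel. Tolerate a modest yield, since heating or extra lipid could conceivably relax the discs.

Protect your allocation by first running DEER on a functional variant spin-labeled on a mobile helix. Look for a repeatable departure from simulated closed distances beyond anything seen in DOPC.

Once that appears, collect as much as possible and begin classification without fivefold symmetry. Seek side views with a membrane span roughly a third shorter. Expect helix-level detail, confirm by hydrogen-deuterium exchange, and write it up as expanded or possibly subconducting.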